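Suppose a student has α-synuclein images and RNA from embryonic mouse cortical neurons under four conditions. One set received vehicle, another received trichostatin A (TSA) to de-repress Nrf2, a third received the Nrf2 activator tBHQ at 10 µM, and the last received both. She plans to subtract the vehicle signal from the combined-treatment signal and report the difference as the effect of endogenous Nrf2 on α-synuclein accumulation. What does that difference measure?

A quick subtraction would assign everything the drugs do to Nrf2, so a value near zero would wrongly dismiss the pathway. As a bookkeeping model, write:

Change in α-synuclein = accumulation caused by drug stress − reduction caused by Nrf2.

Target-gene induction speaks only to the second term. Yet neurons are poorly defended against oxidants, tBHQ stresses them from about 10 µM, and oxidative stress promotes aggregation. The terms could therefore cancel. This account is unproven, and the evidence on tBHQ is too thin to exclude a small benefit. It does suggest a test, which is to hold activation constant while minimising stress.

1. Obtain a range of activities. Treat for 8 hours with vehicle, with 1, 10 or 50 µM tBHQ, or with 5, 50 or 250 nM CDDO-TFEA.
2. Gauge activation where Nrf2 is available. Repressed neurons cannot report it, so quantify Srxn1 mRNA in separate astrocyte cultures.
3. Gauge stress where it matters. Quantify Jun mRNA in astrocyte-free neurons, and assess survival at 24–48 hours.
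4. Make the decisive comparison at matched Srxn1, since otherwise a compound could seem gentle merely by being weak. Accept an active dose with no Jun rise or death. Expect 250 nM CDDO-TFEA to offer the activation of 50 µM tBHQ on those terms, and verify this in your cultures.
5. Give 1 µM TSA for 8 hours, followed by the accepted activator for 24 hours. TSA should raise Nrf2 mRNA, and the pair should induce Hmox1 and Nqo1.
6. Establish the cause. α-Synuclein should fall with the pair, but not with either drug singly or in Nrf2 knockouts. If it holds steady and Jun climbs, revisit step 4.
7. Repeat with fibril seeding. With CDDO-TFEA, anticipate about half the aggregate staining and less phospho-Ser129 and Triton-insoluble protein, with soluble and synaptic pools preserved.

The resulting difference describes short-term protein burden in these cultures. It does not give a degradation rate or establish an effect in dopaminergic neurons or animals.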